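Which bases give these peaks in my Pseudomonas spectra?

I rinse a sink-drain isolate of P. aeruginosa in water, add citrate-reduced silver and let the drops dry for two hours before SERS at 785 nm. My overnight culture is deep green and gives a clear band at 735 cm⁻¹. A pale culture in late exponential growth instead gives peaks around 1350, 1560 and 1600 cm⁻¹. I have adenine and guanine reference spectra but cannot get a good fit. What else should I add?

Best answer: Add pyocyanin, measured on your own colloid, and compare entire patterns. Rinsing removes the medium, but drying seems to free whatever the cells held at harvest. That supply need not track pigment accumulating in broth, so your pale culture can give pyocyanin while the green one gives nucleobases. Evidence is limited and isolates differ, so repeat early exponential, late exponential and stationary harvests at equal density. Run the filtered last rinse and supernatant from an undried cell–colloid mixture too. If both lack the peaks, drying probably released the compound.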